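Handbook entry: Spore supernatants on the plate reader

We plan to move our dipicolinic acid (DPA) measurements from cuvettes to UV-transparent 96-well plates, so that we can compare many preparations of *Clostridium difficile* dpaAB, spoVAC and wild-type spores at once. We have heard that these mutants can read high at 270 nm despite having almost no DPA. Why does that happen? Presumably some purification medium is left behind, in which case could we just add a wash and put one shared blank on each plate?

The supernatants of these mutants can contain something other than DPA that absorbs strongly at 270 nm. Some preparations read well above wild type before boiling, and boiling changes little. Because the absorbance is in the liquid, a plate reader records it just as a cuvette instrument does.

The material has not been identified. It could be carried over during purification, or it could come from the spores themselves, so an extra wash is an unproven fix. A shared blank will not work, because the level differs between preparations. Use the following procedure.

1. Take two equal aliquots from every preparation, each with about 2 × 10^7 spores in 1 ml of buffer. Include wild type, which shows that DPA release and detection are working.
2. Boil one aliquot for an hour and keep the other at 37°C for an hour. The unboiled tube supplies the background for that particular preparation, whatever its source.
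3. Pellet the spores and load equal volumes of the paired supernatants into neighboring wells. Volume sets the light path in a plate, so unequal filling would distort the comparison.
4. Read A270 and calculate boiled minus unboiled for each pair. This removes the absorbance common to both aliquots.
5. Save the raw readings alongside the differences. A high unboiled value or a small rise warns that the boiled value is misleading.
6. In a plate suitable for fluorescence, add 10 µl of each supernatant to 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride. Terbium detection eliminates the false signal, and the wells without it show any fluorescence from the sample alone.
7. Include DPA standards in the same buffer if you need absolute amounts, since fluorescence units are arbitrary.
8. Wait 15 minutes, then read with excitation at 270 nm and emission at 545 nm. Subtract the terbium-free values and report each preparation's DPA content from the remaining signal.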